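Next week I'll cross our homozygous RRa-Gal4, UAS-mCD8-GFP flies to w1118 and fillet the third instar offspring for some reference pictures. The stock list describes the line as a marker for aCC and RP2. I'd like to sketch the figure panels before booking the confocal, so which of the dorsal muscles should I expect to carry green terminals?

I should expect muscle 1, from aCC, and little else. These offspring inherit one driver-GFP chromosome, and at this age it takes two to add RP2 on muscles 2, 9 and 10. A dark RP2 could still have weak or earlier expression, so I won't caption it as Gal4-negative. Results differ between labs, which means checking our stock by counting RP2-positive hemisegments in one-copy and two-copy larvae reared, stained and imaged together. I'll plan the aCC panel from the outcross and the RP2 panel from homozygotes.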